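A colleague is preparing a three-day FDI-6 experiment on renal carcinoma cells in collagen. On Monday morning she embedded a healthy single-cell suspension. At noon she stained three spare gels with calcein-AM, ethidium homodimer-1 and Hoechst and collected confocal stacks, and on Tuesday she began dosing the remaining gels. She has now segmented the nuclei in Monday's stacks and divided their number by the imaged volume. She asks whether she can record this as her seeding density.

Yes, she can. Nuclear counts become misleading when a treatment fragments nuclei or removes their Hoechst signal, so that one cell registers as several objects or as none. Cells must then be identified from a whole-cell stain. Her stacks, however, were collected the day before any drug was added, and healthy, freshly embedded cells should each show one nucleus. Ordinary nuclear segmentation is appropriate here. After the usual look at the outlines to check that touching nuclei were separated, she should record the density as calculated.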